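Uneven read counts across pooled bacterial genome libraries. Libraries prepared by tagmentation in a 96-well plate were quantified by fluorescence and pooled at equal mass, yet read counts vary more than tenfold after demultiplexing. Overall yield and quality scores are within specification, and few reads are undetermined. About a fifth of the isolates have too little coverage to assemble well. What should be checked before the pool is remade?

Check fragment sizes first, because equal mass is not equal molarity and short fragments cluster preferentially. Run about six high-count and six low-count libraries on a TapeStation or Bioanalyzer, and quantify them by library qPCR.

Long fragments suggest excess input DNA or inhibited tagmentation. Normal sizes with low qPCR values indicate DNA lacking functional adapters, so remake those libraries from cleaned DNA. If both look normal, repeat the fluorescence readings and map read counts onto the plate, where row, column or edge patterns suggest pipetting errors or evaporation.

For sound libraries, multiply each original volume by target reads divided by observed reads, diluting to keep transfers above 2 µL. It is usually cheapest to resequence only the weak fifth and merge the runs, aiming for about 50-fold coverage.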